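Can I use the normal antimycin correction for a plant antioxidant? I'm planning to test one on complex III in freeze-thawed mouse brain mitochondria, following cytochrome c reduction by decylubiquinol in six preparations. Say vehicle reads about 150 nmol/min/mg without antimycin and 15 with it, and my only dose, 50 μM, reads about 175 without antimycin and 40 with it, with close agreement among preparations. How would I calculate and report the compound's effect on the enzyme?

Yes, with those numbers you would use the normal correction.

The case to watch for with redox-active compounds is a background that rises while the calculated activity shrinks. Resveratrol at 50 μM lowers calculated complex III activity in this preparation, apparently by raising the antimycin-insensitive rate with no fall in the total. That pattern can't tell you whether the enzyme is inhibited, and it calls for independent evidence.

Your background rises too, but your total rises by the same 25 units. An equal addition to both rates disappears on subtraction, whatever chemistry produces it, so you have no loss to explain. Here is the calculation.

1. For each preparation, convert the slopes to nmol/min/mg. Call the rate without antimycin T and the rate with it B.

2. Pair each total with the blank for its own condition. The compound's total needs the blank that also contains compound. Borrowing the vehicle blank would give 175 − 15 = 160 and suggest a stimulation that comes from mismatched cuvettes.

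3. Calculate the sensitive rate, S = T − B. In your example, vehicle gives 150 − 15 = 135, and the compound gives 175 − 40 = 135.

4. Take each change from the same preparation's vehicle. Here ΔT is 25 and ΔB is 25, so ΔS = ΔT − ΔB = 0.

5. Calculate the mean changes and their confidence intervals across the six preparations, averaging any repeat cuvettes within a preparation first. The interval for ΔS tells readers how large an effect your data would allow.

6. Show T, B and S next to each other in the same units, so the equal rise is easy to see.

You don't need to track down the side reaction or add a respiration experiment to justify this subtraction. Report that the compound raised both rates equally and left antimycin-sensitive complex III activity unchanged at 50 μM.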